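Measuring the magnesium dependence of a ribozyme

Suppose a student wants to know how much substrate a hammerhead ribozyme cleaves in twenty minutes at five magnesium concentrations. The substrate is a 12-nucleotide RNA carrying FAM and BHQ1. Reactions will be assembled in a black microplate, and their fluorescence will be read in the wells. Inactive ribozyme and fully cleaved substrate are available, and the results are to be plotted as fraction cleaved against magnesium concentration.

A fluorescence calibration belongs to the conditions in which it was made. This matters when a FAM–BHQ1 RNA is quantified on a denaturing gel, where the intact molecule can be over half as bright as its product. Gel bands then need a brightness factor measured in the gel itself.

Here the signal is read in the reaction wells. The probe never undergoes electrophoresis, and ordinary solution standards describe it correctly.

For each magnesium concentration, prepare a background well containing intact substrate and inactive ribozyme. Prepare a second standard containing fully cleaved substrate. Match both to the reactions in total probe concentration, buffer, volume and temperature, and read everything at one gain within the instrument's linear range. If the background reads B, the cleaved standard C and the reaction F, then

fraction cleaved = (F − B)/(C − B).

Any residual fluorescence from intact probe is already accounted for by B, so no further multiplier is needed. The student should apply this formula to the twenty-minute readings and plot the results directly.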